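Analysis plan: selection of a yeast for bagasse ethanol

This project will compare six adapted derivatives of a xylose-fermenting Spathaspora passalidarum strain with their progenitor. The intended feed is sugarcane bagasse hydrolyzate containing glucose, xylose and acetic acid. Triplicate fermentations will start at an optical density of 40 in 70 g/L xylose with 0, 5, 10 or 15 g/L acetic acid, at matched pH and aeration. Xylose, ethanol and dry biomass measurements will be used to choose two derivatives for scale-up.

Inoculum sugar will be an experimental factor. Using only xylose-grown cells would remove induction lag and could conceal derivatives whose advantage lies in moving from glucose to xylose under stress. Support for this effect is narrow and comes from another yeast, so we will test whether it applies here.

Each strain will be precultured separately on 50 g/L glucose and 50 g/L xylose in otherwise identical medium. Cells will be harvested at a matched stage with residual sugar, washed without sugar, and pitched immediately.

The primary outcome will be q = decrease in xylose concentration / (elapsed time × mean biomass concentration). The common interval will begin at pitching, to include lag, and close before any culture depletes its xylose.

At each acid level, we will report two rankings against the progenitor, ethanol yields, and the ratio of glucose-grown to xylose-grown q. A strain × preculture interaction test will precede any pooling. If rankings differ, the glucose-grown ranking will govern selection because the feed contains glucose. Finalists must also show good specific and volumetric rates in bagasse hydrolyzate.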